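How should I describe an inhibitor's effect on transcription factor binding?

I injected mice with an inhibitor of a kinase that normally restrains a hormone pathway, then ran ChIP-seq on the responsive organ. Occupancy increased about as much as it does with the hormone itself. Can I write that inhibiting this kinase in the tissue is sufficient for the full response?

Not yet, because your drug may have raised the hormone itself. For example, the salt-inducible kinase inhibitor YKL-05-099 can increase parathyroid hormone and enhancer phospho-CREB, whereas SK-124 can recruit the coactivator CRTC2 while increasing neither. Results differ across labs, so test your system. Assay the activating and suppressing hormones from roughly 30 minutes to 24 hours, including your harvest time. Then repeat the ChIP with a structurally unrelated inhibitor that demonstrably engages the kinase without raising the upstream hormone. Provisionally credit the kinase only with what both drugs do.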